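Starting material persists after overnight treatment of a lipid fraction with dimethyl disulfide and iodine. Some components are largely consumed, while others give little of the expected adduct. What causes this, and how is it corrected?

Most likely, the double bonds differ in reactivity. Isolated cis bonds add DMDS readily, trans and hindered bonds react more slowly, and bonds conjugated with a carbonyl or bearing an allylic acetate may barely react overnight. Too little iodine or poor solubility exaggerates these differences.

Convert the fraction to methyl esters and dry it well. Treat up to 0.5 mg in 50 µL hexane with 100 µL DMDS and 20 µL fresh iodine in ether (60 mg/mL), tightly capped at 40 °C. Sample at 24 and 48 hours, quenching with 5% thiosulfate. Try 50 °C if conversion is still slow, although more heat brings more byproducts.

Run methyl oleate and elaidate alongside, with a saturated ester as internal standard. If both lag, suspect the reagents, and if only elaidate does, allow more time. Check that your surviving peaks are actually unsaturated, since saturated and cyclopropane esters can be mistaken for unreacted material.

A component that disappears without giving its expected adduct is reacting another way, so longer treatment will not help. Polyenes give cyclic sulfides and multiple adducts. Over days at room temperature, allylic acetates mainly exchange acetate for methylthio and keep a double bond, giving two isomeric sulfides 12 mass units below the starting ester. Free allylic alcohols give mainly the normal adduct, but subsequent acid hydrolysis destroys it and leaves mostly those sulfides.

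Use DMOX or picolinyl derivatives for polyenes and stubborn monoenes. For allylic alcohols and acetates, locate the oxygen by GC-MS after hydrogenation and silylation of any free hydroxyl, and the double bond by ozonolysis of a separate portion.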